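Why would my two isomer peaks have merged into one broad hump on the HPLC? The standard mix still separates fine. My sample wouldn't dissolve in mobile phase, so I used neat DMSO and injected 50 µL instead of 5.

The 50 µL of neat DMSO is almost certainly the cause. Assuming this is reversed phase, that plug is a stronger solvent than a water-rich mobile phase, so it carries your compounds down the column before they can focus into a narrow band. Its viscosity distorts the band further. Since the standards still separate, the column and mobile phase are fine.

Go back to 5 µL of the same solution, or 1 to 2 µL on a 2.1 mm column. Small DMSO injections are usually well tolerated. If the peaks sharpen and the signal is adequate, you're done.

The other likely contributor is mass overload, since you may also be injecting much more compound. To tell them apart, inject your usual mass of standard in 50 µL of DMSO. A hump confirms the solvent effect. If it stays resolved, dilute your sample tenfold and try again, aiming for peak areas similar to the standard's.

If you need more signal, make a more concentrated DMSO solution and keep the injection small. Alternatively, dissolve in the minimum of DMSO and dilute with as much water or starting mobile phase as the sample tolerates, then try 10 and 20 µL. Let a trial dilution stand for as long as it would sit in the autosampler, at the same temperature. If it clouds, don't just filter it, because the isomers may precipitate unequally and change your ratio. With a gradient method, a more aqueous start and a one to two minute hold can also help focusing, solubility permitting.

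Should a small, dilute injection still give a hump, spike the sample with standard. Sharp peaks on top of the hump suggest other components in your sample, while broadened standard peaks point to a matrix effect such as residual acid or base.

Before rerunning, wash out any buffer, flush with high organic, re-equilibrate and run a DMSO blank, as some sample may have precipitated at the column inlet. For quantitation, match the solvent and injection volume between standards and samples.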